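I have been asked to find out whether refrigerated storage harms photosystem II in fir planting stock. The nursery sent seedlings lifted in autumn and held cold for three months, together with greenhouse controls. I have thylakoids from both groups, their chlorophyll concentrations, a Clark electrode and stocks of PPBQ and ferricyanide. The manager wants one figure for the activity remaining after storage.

Fir is a conifer, so its thylakoids might consume oxygen under illumination as pine's do, even with my acceptors present. Cold could strengthen that uptake, which I would mistake for storage damage. Subtracting darkness would not help.

I will bubble the buffer to zero oxygen with nitrogen, add thylakoids in the dark, and bubble back to zero. Then I will seal, illuminate promptly and compare early net slopes per chlorophyll. The evidence for purging comes from Scots pine, so I will also run matched aliquots in air. Lower traces there would show that fir needs it.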